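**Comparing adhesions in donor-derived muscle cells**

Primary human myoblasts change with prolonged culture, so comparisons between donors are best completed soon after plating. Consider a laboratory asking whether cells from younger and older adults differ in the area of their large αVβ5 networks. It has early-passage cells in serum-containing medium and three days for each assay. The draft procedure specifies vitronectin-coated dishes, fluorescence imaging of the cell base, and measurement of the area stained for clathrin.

A short assay needs a surface that induces networks quickly. In serum-grown mouse C2C12 cells, fibrillar collagen I does so within three days, while vitronectin takes about ten. Start with a thin film of neutralized collagen, polymerized at 37 °C for 30 minutes and kept wet. Human cells may differ, so first score the fraction bearing networks on each coating at 24, 48 and 72 hours. Define networks by joint integrin and stonin1 staining. Record clathrin plaques as a second quantity, since they are expected to cover only a minority of the network.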